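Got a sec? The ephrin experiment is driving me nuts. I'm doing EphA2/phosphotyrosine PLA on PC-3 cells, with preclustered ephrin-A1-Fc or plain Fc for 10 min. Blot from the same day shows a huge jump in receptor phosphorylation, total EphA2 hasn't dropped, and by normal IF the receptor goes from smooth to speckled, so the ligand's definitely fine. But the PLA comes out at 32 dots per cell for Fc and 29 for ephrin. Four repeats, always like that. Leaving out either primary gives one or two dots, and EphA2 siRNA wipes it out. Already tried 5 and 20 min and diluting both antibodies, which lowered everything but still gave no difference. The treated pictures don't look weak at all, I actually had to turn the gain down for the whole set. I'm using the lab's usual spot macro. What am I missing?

Your macro is probably counting each receptor cluster as one dot. Ephrin packs EphA2 into speckles, where PLA products may merge, so spots can grow and brighten without the count rising. Having to lower the gain fits that. Clustering affects counts differently between labs, so check your existing images.

1. Run Fiji's Analyze Particles with one threshold per experiment and no watershed, circularity filter or tight size cap, which split or discard big spots. Divide each cell's PLA area by its count for mean spot area.

2. Measure background-subtracted integrated PLA intensity per cell, using identical settings and summed z-stacks if available. Reimage if pixels are saturated.

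3. For future runs, fix whichever readout most reproducibly separates ephrin from Fc controls. If you need counts, shorten amplification and try unclustered ligand, although even that clusters the receptor.

If area and intensity are flat too, crowding may be limiting the PLA chemistry. Use phospho-EphA2 Tyr588 IF alongside the blot instead. Either way, don't expect PLA to match the blot's fold change.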